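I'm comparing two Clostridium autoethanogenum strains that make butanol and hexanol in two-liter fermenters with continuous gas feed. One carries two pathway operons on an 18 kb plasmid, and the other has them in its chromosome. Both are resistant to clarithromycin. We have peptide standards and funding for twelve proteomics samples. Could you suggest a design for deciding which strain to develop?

The customary mid-exponential harvest is reproducible, but it may come before your strains diverge. Plasmid expression can dwindle despite clarithromycin while an integrated pathway holds or gains, so an early tie can conceal a substantial later gap.

Run a pilot tracking density, pH and alcohols, then grow three cultures per strain. Reserve your six most important samples for entry into stationary phase, timed separately for each strain and before density falls. Use the other six in early exponential growth. Keep gas flowing, and give both strains the same antibiotic exposure and pH regime, since either can shift the comparison.

Take 15–50 mL per sample, using more from thin cultures. Chill it, spin at 4,000 × g for 10 minutes at 4 °C, and freeze the pellet at −80 °C. Save the supernatant for alcohol analysis.

Sum enzyme abundances, in nanograms per microgram of soluble protein, by operon and overall. Rank on the late values, and divide late by early to detect fading. The link to production rests on sparse, correlative evidence, so final titers get the last word.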